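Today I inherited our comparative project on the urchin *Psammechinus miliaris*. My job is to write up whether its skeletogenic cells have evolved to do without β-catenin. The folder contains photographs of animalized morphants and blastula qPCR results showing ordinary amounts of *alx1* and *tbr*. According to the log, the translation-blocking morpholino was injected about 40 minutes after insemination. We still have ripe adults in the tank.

Those 40 minutes could explain the apparent novelty. *Paracentrotus lividus* needs β-catenin for skeletogenic activation, yet around 20 minutes of synthesis after fertilization gives nearly normal qPCR levels despite later animalization. Protein made before a morpholino arrives keeps working. I cannot assume identical timing in our species, so I will spawn the adults, inject some eggs before fertilizing them, and compare these with untreated siblings and siblings injected at 40 minutes. If only the earlier treatment eliminates *alx1* and *tbr*, I will report that both still depend on β-catenin.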